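A second test is worth little if it can be fooled in the same way as the first. In mice engineered to make a long proline-arginine protein, antibodies against its tag and against its repeat can both find nothing in tissue sections. Yet extracts contain it. Both stains need a reachable target, and the protein's shape possibly denies them one.

In fruit flies, silencing a gene and cutting it in body cells can both leave adults immobile, although flies that inherit no working copy move normally. Both tests rely on a symptom that many injuries produce, so their agreement may be two artifacts coinciding.

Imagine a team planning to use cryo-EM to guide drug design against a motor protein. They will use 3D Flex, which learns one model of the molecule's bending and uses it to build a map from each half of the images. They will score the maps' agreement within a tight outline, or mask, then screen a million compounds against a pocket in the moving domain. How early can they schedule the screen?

The timetable rests on two results confirming each other, though they have a common weak point that could mislead both. As with the stains and the flies, the confirmation is less independent than it looks. Here the bending model may introduce the same noise into each map. The warning, false agreement at fine scales, can vanish under a tight mask, probably because it comes from overfitted background. The team might spend weeks screening against side-chain positions that were never established.

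The screen should therefore wait for one comparison. The team should plot the agreement curve, called the Fourier shell correlation, without a mask, for both 3D Flex and a conventional focused refinement. If the flexible map's curve is clean and its density improves, they can use it to its local resolution. If it alone shows a high-resolution plateau or rise, it should serve only to position moving domains, after filtering well short of the affected scales. They should then refine the full model against the focused map, and book the screen only if that map resolves the pocket.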